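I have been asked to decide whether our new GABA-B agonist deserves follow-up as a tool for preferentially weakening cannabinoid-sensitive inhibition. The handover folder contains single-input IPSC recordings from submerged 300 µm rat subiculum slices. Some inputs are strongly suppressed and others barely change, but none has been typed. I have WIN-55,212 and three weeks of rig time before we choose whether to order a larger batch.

My recommendation needs both answers from each input. If I drive WIN to steady state, its residue will affect precisely the sensitive group and could distort the apparent preference. Adding a blocker would just occupy those receptors.

But a partial response tells me the type. I'll use 1 µM for 2 minutes, flowing at 10-12 ml/min at 32 °C, then about 5 minutes of drug-free solution. Our compound goes on only once averaged amplitudes hold at baseline again.

That recovery isn't widely established, so I'll rehearse it first and put WIN last if it fails.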